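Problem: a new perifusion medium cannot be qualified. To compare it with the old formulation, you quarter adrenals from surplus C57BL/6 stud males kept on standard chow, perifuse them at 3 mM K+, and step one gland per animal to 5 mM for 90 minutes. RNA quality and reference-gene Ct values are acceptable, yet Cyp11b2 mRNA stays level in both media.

**Likely cause:** The donors are male. This step roughly doubles Cyp11b2 in female mouse fragments, but male fragments can stay flat in perfectly good medium. Intact males do raise aldosterone on a high-potassium diet, which makes the cause easy to overlook.

**Remedy:** Change donors before adjusting potassium or timing.

1. Obtain about six eight-week-old C57BL/6 females per medium.
2. Give them potassium-deficient chow (below 0.02%) overnight. This belongs to the working protocol, although its necessity is untested.
3. Perifuse defatted quarters at 37°C and 0.15 mL/min under carbogen. After 90 minutes at 3 mM K+, move one gland to 5 mM for another 90, leaving its partner at 3 mM.
4. Subtract the control gland's reference-normalized Ct from the stimulated gland's. This ΔΔCt should be near −1 in the old medium before you judge the new one.

**If only males will do:** Evidence for their lack of response is thin, and stronger stimulation, longer exposure or another strain might work. Establish that first, running females alongside as positive controls.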